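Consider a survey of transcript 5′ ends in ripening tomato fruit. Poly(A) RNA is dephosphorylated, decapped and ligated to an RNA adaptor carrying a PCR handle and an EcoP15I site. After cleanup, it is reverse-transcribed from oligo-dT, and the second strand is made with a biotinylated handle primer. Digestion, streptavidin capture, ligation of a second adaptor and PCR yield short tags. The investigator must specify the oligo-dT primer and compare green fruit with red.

The choice of primer depends on how the handle reaches the cDNA. When it is added by template switching, an unmodified oligo-dT primer can yield byproducts containing its own sequence, possibly because the enzyme copies the primer and then jumps to the switching oligo. In those libraries, limited evidence favors placing 5′ biotin-TEG on both oligos.

Here the handle is ligated to the RNA beforehand. The reverse-transcription reaction contains no switching oligo, so that route to a false tag is absent. An ordinary, unmodified oligo-dT primer is appropriate, and biotin belongs on the handle primer alone. Adding it to the oligo-dT would merely occupy beads with 3′ fragments.

Proceed in the usual way. Capture the digested 5′ ends, wash, ligate the second adaptor and amplify. Purify the product whose length equals the two adaptors plus a tag of roughly 25 bases. After mapping, divide each gene's count by the total mapped count and multiply by one million. Compare ripening stages without correcting for transcript length, and verify selected changes by qRT-PCR.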